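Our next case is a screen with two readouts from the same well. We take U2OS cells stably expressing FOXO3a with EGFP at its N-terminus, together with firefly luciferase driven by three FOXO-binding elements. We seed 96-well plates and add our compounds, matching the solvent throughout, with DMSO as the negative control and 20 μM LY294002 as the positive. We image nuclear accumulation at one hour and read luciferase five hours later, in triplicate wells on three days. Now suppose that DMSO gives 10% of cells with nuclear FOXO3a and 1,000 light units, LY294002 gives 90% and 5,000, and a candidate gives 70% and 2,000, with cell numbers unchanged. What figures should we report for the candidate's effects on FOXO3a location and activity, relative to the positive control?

Both readouts have a baseline, so you should compare the increases above DMSO. Nuclear localization rises by 60 percentage points with the candidate and 80 with LY294002, while luminescence rises by 1,000 and 4,000 units respectively.

If those comparisons proved misleading despite good controls, one suspect would be the EGFP tag, which might weaken DNA binding or transactivation. However, the same fusion is present in every well, so a general handicap largely cancels. To distort the comparison, the tag would have to affect the two compounds' responses differently, and nothing here suggests that. It also sits at the opposite end from the main transactivation domain, and the fivefold positive response shows that the reporter system works. Endogenous FOXO proteins may contribute, so the signal is best called FOXO reporter activity.

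The other step your controls cannot see is a candidate acting directly on luciferase or on general protein synthesis. Unchanged cell numbers would not exclude this, and a roughly 50% loss of light would account for the whole gap between your readouts. That deserves a constitutive firefly luciferase counterscreen when you follow up the hit, but the gap alone is little reason to suspect it. The percentage of cells crossing a nuclear threshold at one hour need not track luciferase accumulated over six hours, and modest or transient nuclear entry would readily give these numbers.

Report the candidate as giving 75% of the positive control's effect on nuclear localization, from (70 − 10)/(90 − 10), and 25% of its effect on FOXO reporter activity, from (2,000 − 1,000)/(5,000 − 1,000). Calculate these against each plate's own controls, and give the underlying values too: 70% versus 90% nuclear cells, and twofold versus fivefold induction. At this dose, the candidate produces substantial nuclear accumulation with a smaller reporter response.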